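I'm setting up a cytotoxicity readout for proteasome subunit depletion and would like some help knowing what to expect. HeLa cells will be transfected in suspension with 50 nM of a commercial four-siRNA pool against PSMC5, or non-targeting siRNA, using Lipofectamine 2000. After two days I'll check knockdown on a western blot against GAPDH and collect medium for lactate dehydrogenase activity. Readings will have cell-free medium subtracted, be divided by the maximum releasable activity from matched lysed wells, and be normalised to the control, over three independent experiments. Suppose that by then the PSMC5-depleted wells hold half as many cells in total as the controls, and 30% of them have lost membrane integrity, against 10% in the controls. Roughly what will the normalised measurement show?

Lactate dehydrogenase in the medium reflects the number of leaky cells multiplied by their enzyme content. The depleted wells differ from the controls in cell number, and possibly in enzyme per cell, so the first question is whether those differences cancel. With 100 units in a control well, 10 are released. A depleted well holds 50 units and releases 15. The raw ratio is only 1.5, but dividing each by its own lysed maximum gives 10% and 30%. A uniform change in enzyme per cell cancels in the same way. The matched wells provide this correction, as long as each treatment has its own, lysed in their medium at harvest, with background subtracted from both readings.

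Enzyme decay would not necessarily cancel, since cells in the two conditions may die at different times. However, the enzyme is reasonably stable in medium over a day or so, and most death from depletion should occur late, after existing PSMC5 has declined. Some loss of activity released early by transfection toxicity could shift the ratio modestly, but is unlikely to change the overall picture.

An siRNA in the pool could also kill through an unintended target, which neither the non-targeting control nor the western blot would exclude. Pooling reduces each sequence's contribution, and losing an essential proteasome ATPase is ample reason for HeLa cells to stop growing and die. More importantly, the stated fractions of damaged cells give the same reading whatever caused the damage, so this bears on attribution and leaves the prediction unchanged.

The normalised measurement should therefore be about three times the control, or roughly 300%, corresponding to about 30% release against 10%. The halved cell number is accounted for by the matched maximum.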